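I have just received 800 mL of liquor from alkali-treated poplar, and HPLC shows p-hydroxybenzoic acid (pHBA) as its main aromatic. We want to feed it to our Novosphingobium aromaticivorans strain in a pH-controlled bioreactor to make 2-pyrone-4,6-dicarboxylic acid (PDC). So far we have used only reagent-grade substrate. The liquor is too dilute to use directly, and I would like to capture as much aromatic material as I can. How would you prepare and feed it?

Every acid you recover from the liquor needs base to neutralize it, and the resulting cations reach your cells. Extracting broadly at pH 2 and evaporating to an oil can leave you with around four ammonium ions per pHBA. The inhibition outweighs the additional aromatics, so aim for selectivity. Steps 1, 2 and 5 matter most.

1. Bring the liquor to pH 5.5 and extract twice with 800 mL of ethyl acetate. Stronger acids presumably remain in the water. Assay both layers, since recovery may depend on prior treatment, such as heating at pH 2 for an hour at 121 °C.
2. Back-extract the combined solvent with about twenty 200 mL portions of plain water, topping up the ethyl acetate to keep at least 500 mL. Colored material stays in the solvent. Stop when successive portions contain little pHBA.
3. Pool the water and reduce it on a rotary evaporator to about 75 mM pHBA.
4. Neutralize with ammonium hydroxide, because sodium inhibits this organism more.
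5. Measure ammonium and pHBA, and calculate their molar ratio, R. Pure substrate gives one. If yours is well above that, repurify or dilute.
6. Predict final ammonium as R × total pHBA concentration, plus the net addition from pH control. Allow 0.6 per pHBA for that addition until you have measured it. Keep the sum under roughly 100 mM, which allows about 60 mM pHBA from a clean feed but only 20 mM at R = 4.
7. Dilute into medium to about 45 mM pHBA and 50 mM glucose. Feed in steps that hold reactor pHBA below 20 mM, since large doses can convert incompletely.
8. Look for nearly one PDC per pHBA. A buildup of protocatechuate or pHBA means the cells are stressed.

The evidence is thin, and unidentified organic inhibitors may share the blame with ammonium, so run a reagent-grade control alongside. Biomass feeds above about 50 mM remain unproven.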